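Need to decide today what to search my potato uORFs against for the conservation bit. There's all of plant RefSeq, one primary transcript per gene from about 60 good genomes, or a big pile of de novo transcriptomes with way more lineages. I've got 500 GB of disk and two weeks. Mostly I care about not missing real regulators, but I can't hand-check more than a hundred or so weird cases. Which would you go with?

I'd go with plant RefSeq, using the mRNAs with all isoforms. Primary transcripts often have missing or truncated leaders, so you would silently lose real uORFs, while de novo assemblies would swamp your hundred checks with chimeras and fragments. The RNA files run to tens of gigabytes, well within your disk.

1. Spend the first two days building the database, keeping CDS coordinates and taxonomy. Include potato members of known conserved peptide uORF families, such as SAMDC, the S1 bZIPs and GGP, as controls. GGP will test whether you handle non-AUG starts.

2. Find homologous transcripts using each gene's main protein, with DIAMOND at an E-value around 1e-10. Raise the target limit to a few thousand so that isoforms don't crowd out distant species.

3. Search those transcripts with the uORF peptides using tblastn, with a permissive E-value of about 10 and low-complexity filtering off. Below roughly 20 residues, also extract the leader ORFs and align them directly.

4. For conservation, count each species once, and score a missing leader as unknown. Conservation in three or more orders is a reasonable top tier, but keep a separate Solanaceae tier for younger regulators.

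5. Flag possible gene model errors by the fraction of matching transcripts in which the uORF is fused to the main CDS, where you have at least ten. Start at 30% and check that this rough cutoff keeps your controls. Don't reject just because fusions occur in distant lineages, since splice variants can leave a real regulator like the SAMDC uORF fused in about a quarter of transcripts. Candidates just below the cutoff could be regulators or protein fragments, so keep them as unresolved and worth testing.

6. Save the last three days for hand-checking the best-scoring ambiguous cases, one per family.

The 60 genomes are better if you only need a quick, conservative list. The transcriptomes earn their place where RefSeq gives fewer than about five usable leaders, so use any spare time to search those candidates against Solanaceae and other asterid assemblies. Keep the unconserved uORFs listed as unresolved, since many regulate translation without a conserved peptide.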